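**Totals and selective detectors**

A detector proven on one form of a substance may be blind to another. On blots of HIV envelope protein, antibodies that strongly stain a free subunit can miss the uncut precursor containing it. The probable precursor band is then assigned to something else, and cleavage is overestimated. Why the antibodies fail is unknown, but their success with one form plainly guarantees nothing about the rest.

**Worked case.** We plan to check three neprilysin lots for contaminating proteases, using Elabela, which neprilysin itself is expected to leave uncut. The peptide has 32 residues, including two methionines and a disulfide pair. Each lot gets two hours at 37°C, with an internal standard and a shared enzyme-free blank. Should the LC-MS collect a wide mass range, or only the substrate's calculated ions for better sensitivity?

The calculated ions, like the antibodies, may leave some uncut material unrecognised. Only the pattern is shared, for here the reason is understood: oxidation of methionine changes the mass. With neprilysin, the oxidized share can near one half within the planned time. A lot free of contaminating proteases could thus be rejected for apparently digesting the substrate. Whether these lots differ in oxidation is unknown, but it may depend on the preparation, so a shared blank cannot correct for it.

Collect the wide range, about m/z 300–1200, and treat oxidized full-length peptide as surviving substrate. For every aliquot, extract the ions carrying zero, one and two additional oxygens, using the same charge states throughout. Divide their combined area by that of the internal standard. If this total drifts as oxidation increases, calibrate the responses with deliberately oxidized peptide. Attribute proteolysis to a lot only when the total decreases and fragments grow.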